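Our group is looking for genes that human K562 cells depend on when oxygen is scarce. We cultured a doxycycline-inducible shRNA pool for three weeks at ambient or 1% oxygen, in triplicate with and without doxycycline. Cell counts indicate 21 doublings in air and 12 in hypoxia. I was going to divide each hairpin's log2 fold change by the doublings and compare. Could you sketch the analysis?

Your division works only if air fold changes are about 1.75 times the hypoxic ones throughout their range, so graph that first. Cells that escape silencing can put a floor under depletion, making a generally essential gene seem hypoxia-specific. If the trend bends or has another slope, do this.

1. Scale to counts per million, remove thinly covered hairpins, and average each arm's untreated replicates to obtain b.
2. Convert every doxycycline-treated value x into doublings, n = m + log2((x + 0.5)/b), where m is 21 or 12.
3. Normalize all six treated columns jointly with cyclic LOESS in limma, yielding n*. This is what removes the bend.
4. Replace treated counts with b × 2^(n* − m), scaled to their original totals and rounded.
5. Graph again, then test the oxygen-by-exposure interaction in DESeq2 against an effect threshold. A slope near one calls for treated/untreated coding, while 1.75 calls for generations of induction.

Support for this approach is thin and comes from CRISPRi. It would also mask a broad, real effect of hypoxia, so measure growth with single hairpins.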